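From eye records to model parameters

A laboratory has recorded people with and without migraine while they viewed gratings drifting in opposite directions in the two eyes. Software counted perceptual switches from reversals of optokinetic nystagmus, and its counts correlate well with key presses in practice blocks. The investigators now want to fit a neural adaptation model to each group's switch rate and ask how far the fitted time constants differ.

These rates come from a detector, which can overcount slow switchers and undercount fast ones despite correlating well with reports. The fitted time constants will probably be too similar. Before modeling, regress detected rate M on reported rate T in each group, using M = hT + f, where h is the fraction detected and f the false detections per minute. Check the line against physical motion reversals, since noisy presses also flatten it. Then fit the model to both raw rates and (M − f)/h. Evidence for this compression is limited, so use your own coefficients.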